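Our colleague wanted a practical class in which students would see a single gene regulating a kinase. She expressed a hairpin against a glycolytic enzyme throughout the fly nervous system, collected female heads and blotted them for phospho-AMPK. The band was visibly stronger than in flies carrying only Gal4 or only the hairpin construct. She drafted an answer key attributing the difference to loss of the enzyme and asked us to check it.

The key claims more than these lanes can show. Neither control expresses a hairpin, and neuronal hairpins can increase head phospho-AMPK some two- to threefold without targeting any fly gene. Students might see an equally convincing band with a hairpin against luciferase. Support for this effect is limited and comes from males, so she should check its size in her females.

The essential addition is that luciferase hairpin under the same driver, with background, vector, hairpin type and insertion site matched. Two or three driven hairpins against genes unconnected to AMPK will show the normal scatter. She should raise these with her existing genotypes and measure phospho-AMPK, total AMPK and a loading control on shared gels.

Students can then calculate two normalized ratios. Luciferase hairpin divided by Gal4-only estimates the artifact. Enzyme hairpin divided by luciferase hairpin estimates the gene's contribution and needs its own test and confidence interval. The key should credit the enzyme only if its knockdown clearly exceeds the scatter and an independent approach, such as neuronal CRISPR, agrees.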